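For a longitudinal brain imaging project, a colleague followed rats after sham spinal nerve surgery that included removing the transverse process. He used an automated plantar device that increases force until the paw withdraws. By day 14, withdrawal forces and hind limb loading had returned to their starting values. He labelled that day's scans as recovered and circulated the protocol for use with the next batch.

The label is premature, because the device stops at withdrawal and can miss lingering hyperalgesia at stronger forces. Next time, apply filaments well beyond threshold, grading reactions from 0 (nothing) through 2 (withdrawal) to 4 (licking or biting). Before surgery and on day 14, measure the mean curve's area above score 1.2, from the preoperative threshold to the strongest filament. Compare the operated paw's change with that in naive rats, and keep the label only if the confidence interval excludes a meaningful excess. Laboratories report mixed findings, so check this directly.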